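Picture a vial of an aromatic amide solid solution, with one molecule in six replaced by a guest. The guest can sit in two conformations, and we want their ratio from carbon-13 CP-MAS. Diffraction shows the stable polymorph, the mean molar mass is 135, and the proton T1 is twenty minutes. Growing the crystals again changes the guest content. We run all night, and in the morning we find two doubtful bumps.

Would another night help? Hardly, at about two scans an hour. What helps is milling the dry powder hard with paramagnetic copper. You might expect only the surfaces to respond, yet the bulk T1 can fall to about a second, probably through spin diffusion, with the polymorph preserved. That is worth roughly thirtyfold in sensitivity.

So keep some powder back, and to 100 milligrams add 1.6 milligrams of anhydrous copper(II) chloride, which here is 1.6 mole percent. Ball-mill for thirty minutes at thirty hertz. Use no solvent.

Now repeat your diffraction. New peaks, shifted peaks or a halo mean starting over more gently. Measure T1 by saturation recovery, including some long delays to reveal material the copper missed. Then wait 1.3 times T1 between scans, collect overnight and fit your two peaks.

Remember that the evidence is narrow, and that fragile forms or copper-reactive compounds may be ruined. Even a matching pattern cannot guarantee your ratio, so compare it with an undoped single-crystal refinement.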